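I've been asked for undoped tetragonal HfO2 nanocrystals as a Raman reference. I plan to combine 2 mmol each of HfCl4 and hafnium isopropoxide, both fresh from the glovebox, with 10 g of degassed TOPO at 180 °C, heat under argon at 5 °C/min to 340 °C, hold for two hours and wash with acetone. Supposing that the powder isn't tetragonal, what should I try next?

Most people would blame damp precursors, but mine come straight from the glovebox and stay under argon.

What catches my attention is that the ingredients are together for about half an hour before they reach the temperature I think of as the reaction temperature. A mixture that can react on the way to its set point may have its product decided on the way. Adjusting the destination then achieves little, since every attempt begins with the same journey.

Here that journey runs from 200 to 340 °C, where crystals probably nucleate and grow preferentially along one axis. The mechanism is inferred, but the outcome is known: this ramp gives monoclinic rods. I could use up weeks varying the hold and decide, wrongly, that my reference can't be made without a dopant.

So the thing to change is when the precursors go in. I'll mix the dry solids, 0.64 g of chloride and 0.95 g of the isopropoxide's isopropanol adduct, and seal them in a transfer vessel. I'll heat the TOPO alone to 340 °C, then tip in all the powder against an argon counterflow, stirring hard behind a shield in the hood. That gives tetragonal dots, and addition at 390 °C gives slightly smaller ones of the same phase. I'll start with a two-hour hold and check by diffraction before recording any spectra.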